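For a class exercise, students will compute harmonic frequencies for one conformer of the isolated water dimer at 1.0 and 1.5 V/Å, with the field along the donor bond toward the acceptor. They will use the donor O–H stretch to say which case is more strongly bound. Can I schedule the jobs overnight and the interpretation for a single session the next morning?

Your timetable depends on a spectral marker giving the same order as an energy. That can fail when an outside influence moves the marker without tightening the association. In this dimer it fails around 0.5 V/Å, where the stretch shifts red but binding, measured against monomers in the same field, slightly weakens. That energy is the proper measure of strength, and the nearly constant contact length is no substitute.

Both of your fields, however, lie well above the onset, where red shift and binding are known to grow together. Your students need only an ordering, which that qualitative agreement supplies.

Go ahead with the schedule. Run the two optimizations and frequency jobs overnight. In the morning, have students identify the donor stretch from its displacements and take the lower frequency as marking the stronger bond.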